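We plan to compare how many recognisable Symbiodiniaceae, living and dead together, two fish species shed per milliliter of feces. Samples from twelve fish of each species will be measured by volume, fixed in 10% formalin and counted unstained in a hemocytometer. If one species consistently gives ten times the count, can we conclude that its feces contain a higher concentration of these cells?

Yes, after considering one thing. You are relying on appearance in preserved material, where people often overlook information because they assume that killing erased it. A small, sturdy feature can remain readable. With symbionts in 10% formalin, trypan blue reportedly still distinguishes cells fixed alive, which stay brown, from those already dead, which turn blue. Ignoring that would probably inflate an estimate of living cells.

But your quantity includes both classes. Staining would divide each count into two parts whose sum is the number you already have, so it could not change the comparison.

Count unstained as planned, identifying round cells of about 6–12 µm by their organelles and pyrenoid. Correct for dilution by the fixative, keep empty samples as zeros, and compare species with individual fish as replicates.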